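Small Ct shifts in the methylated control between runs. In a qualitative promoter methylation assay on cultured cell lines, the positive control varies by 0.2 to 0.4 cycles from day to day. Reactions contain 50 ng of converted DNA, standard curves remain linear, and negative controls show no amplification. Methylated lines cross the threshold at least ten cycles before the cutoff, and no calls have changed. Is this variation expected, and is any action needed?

Yes, that variation is expected, and no corrective action is needed. A shift of 0.2 to 0.4 cycles corresponds to about a 15 to 30% difference in apparent template, which is ordinary between runs and can come from pipetting, reagent batches or threshold placement. With clean negatives, linear standard curves and methylated lines at least ten cycles ahead of the cutoff, it cannot plausibly change those calls.

Carry on with the assay as it is. If you don't already, use the same threshold settings for each run and log the control Ct with the reagent lot. About one cycle either side of the running mean is a reasonable working limit for a qualitative test. Single-use aliquots of the control are also worthwhile, because converted DNA deteriorates with repeated freezing and thawing.

I would investigate only if the control moved outside that range or drifted steadily later over several runs, and a fresh aliquot would be the first thing to try.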